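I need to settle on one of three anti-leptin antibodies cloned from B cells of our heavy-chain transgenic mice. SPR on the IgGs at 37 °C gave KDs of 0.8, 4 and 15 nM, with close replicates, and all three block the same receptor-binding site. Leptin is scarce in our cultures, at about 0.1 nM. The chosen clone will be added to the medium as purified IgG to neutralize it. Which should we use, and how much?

Take the 0.8 nM clone. SPR rankings can mislead when an antibody must work as a membrane receptor on B cells, and that use calls for titration and dissociation measurements on the cells themselves. Yours will act as purified IgG in the medium, the form you already measured, so the usual calculation applies.

With antibody in excess, the fraction of leptin bound at equilibrium is S/(S + KD), where S is the concentration of binding sites. About 80 nM sites, or 6 µg/mL IgG, should bind 99%. Center your neutralization dilution series there.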